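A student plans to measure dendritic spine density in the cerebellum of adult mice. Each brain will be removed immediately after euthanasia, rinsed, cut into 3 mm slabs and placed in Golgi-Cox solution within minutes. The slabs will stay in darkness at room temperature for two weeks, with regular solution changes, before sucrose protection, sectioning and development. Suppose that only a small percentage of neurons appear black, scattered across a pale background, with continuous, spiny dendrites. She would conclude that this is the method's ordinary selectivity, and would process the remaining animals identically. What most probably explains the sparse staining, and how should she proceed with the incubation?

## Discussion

Golgi-Cox impregnation normally fills only a small percentage of neurons, for reasons that remain poorly understood, and that sparseness is what allows individual dendrites to be traced. A failed impregnation can also leave few black cells, however, so the question is whether the rest of the picture suggests failure.

Poor penetration would tend to give a stained rim and an empty core. Here the cells are scattered, and 3 mm slabs are thin enough for two weeks in regularly renewed solution. Too short an incubation could leave existing spines invisible, but it would be expected to show itself as interrupted dendrites or bare, fading branches. These dendrites are continuous and spiny. Postmortem deterioration would cause beading and spine loss, and immersion within minutes makes it unlikely. Prior aldehyde fixation, which can favor glial staining, is not part of the protocol.

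The opposite error would be mistaking precipitate for spines. That becomes a concern with overimpregnation or light exposure, which tend to produce a dark or speckled background. The pale background and dark storage argue against it. Longer incubation would therefore offer little benefit, while risking more deposits, overlapping arbors and brittle tissue.

The cerebellum does pose a counting difficulty, because Purkinje cell spines are so crowded that some hide behind the shaft or one another. This makes light microscopic densities underestimates, but it is a familiar optical limit that more staining would not remove, and it does not explain how few cells are labeled.

The sparse staining is very probably the method's ordinary selectivity, as she concludes. She should keep the two-week incubation in darkness at room temperature, with the same solution changes, and process the remaining animals identically.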